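A mutant TMEM16A channel that ignores both calcium and strontium is easily written off as absent. Those ions, however, bind in similar ways and suffer from the same mutations. Chemically different cadmium can still open the channel, possibly because it needs fewer contacts.

Similarly, antibodies against two parts of a long proline-arginine repeat protein can both leave mouse tissue unstained, although denatured extracts contain it. Its folding may conceal it. In both examples, the informative test is the one that drops a requirement common to the others.

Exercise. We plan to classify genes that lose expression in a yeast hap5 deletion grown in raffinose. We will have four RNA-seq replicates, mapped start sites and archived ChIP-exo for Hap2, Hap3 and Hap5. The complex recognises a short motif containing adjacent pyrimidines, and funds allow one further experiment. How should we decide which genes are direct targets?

Solution. The binding evidence repeats one technique three times, so a failure of that technique would look like a consensus. Like the paired ions or stains, the pull-downs have common needs, here crosslinking and antibody capture. They overlook around a third of this complex's sites, particularly near start sites, where initiation machinery may interfere. Sorting by peaks alone would inflate the indirect class.

Scan all promoters through 100 bp past the start site, and consult other high-quality ChIP data, which may restore many sites. Call a responsive gene likely direct if a peak covers its motif, and likely indirect if it has neither. A proximal motif alone keeps it a candidate, despite repeated negatives.

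Spend the funds on UV footprinting, our counterpart to cadmium. Obtain replicated dimer maps from cells and naked DNA, score candidates against known sites, and require footprints to vanish in the deletion strain.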